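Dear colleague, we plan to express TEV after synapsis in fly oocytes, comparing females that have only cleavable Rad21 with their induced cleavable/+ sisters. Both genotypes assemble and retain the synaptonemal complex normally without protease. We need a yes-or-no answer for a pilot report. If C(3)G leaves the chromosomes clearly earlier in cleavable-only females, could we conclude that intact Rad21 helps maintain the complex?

Your comparison group is partly treated, and an active control can obscure a real effect. The nominally inactive compound PIR3.5, for instance, kills some leukaemia cells well enough to eclipse the inhibitor being tested.

Likewise, cutting built-in Rad21 can hasten disassembly despite a wild-type allele. Evidence from different labs conflicts, so anyone quoting an effect size should check such sisters against uninduced flies.

But you are asking only whether an effect exists, given a clear difference. Early loss in the sisters could narrow that difference and could not create it. Both groups also share the protease. So yes, run the comparison as planned, and on that result report that Rad21 contributes to maintenance.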